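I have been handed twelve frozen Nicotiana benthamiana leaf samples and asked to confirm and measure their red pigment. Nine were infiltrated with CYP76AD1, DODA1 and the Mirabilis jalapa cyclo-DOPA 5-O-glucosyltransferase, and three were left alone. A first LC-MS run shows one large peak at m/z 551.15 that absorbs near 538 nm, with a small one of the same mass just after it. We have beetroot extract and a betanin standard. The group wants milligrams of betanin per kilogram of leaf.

Before naming this peak, I should ask which enzyme put the sugar on. When these leaves receive only CYP76AD1 and DODA1, that step falls to the host, and the likely main product is gomphrenin I, the 6-O-glucoside. It shares betanin's mass and absorbance, so it takes retention times against both standards to tell them apart.

These leaves also received a 5-O-glucosyltransferase. The sugar is directed to position 5, which gives betanin, and I expect essentially no gomphrenin I. The ordinary assay will do.

1. I will grind the tissue frozen, weigh it and extract it on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid. Then I will spin out the debris.
2. I will run the extracts on C18, using 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and record 538 nm and m/z 551.1.
3. The betanin standard and beetroot extract will go in the same batch. The large peak should line up with betanin, and the small one with beetroot's isobetanin. The three untreated samples will show any background.
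4. I will make a dilution series of the standard, allowing for its stated purity, and plot area at 538 nm against concentration. Any extract above that range gets diluted and rerun.
5. I will calculate content in mg/kg as concentration in mg/L, times the dilution factor, times extract volume in liters, divided by tissue mass in kilograms. At my extraction ratio, that is about ten times the undiluted concentration.

I will report the pigment as betanin, giving the mean and spread for the nine infiltrated samples and listing isobetanin separately.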